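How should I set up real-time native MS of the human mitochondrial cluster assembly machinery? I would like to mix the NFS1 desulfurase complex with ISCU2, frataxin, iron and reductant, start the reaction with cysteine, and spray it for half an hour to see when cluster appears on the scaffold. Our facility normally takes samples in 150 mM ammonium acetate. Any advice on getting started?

Best answer: Check activity in the spray buffer first, because your reaction has to run in it. Ammonium acetate inhibits E. coli IscS-driven assembly on IscU, so treat that as a risk to test with the human proteins. Follow absorbance at 456 nm anaerobically for about 25 minutes in your acetate, ammonium formate and Tris/NaCl, matching measured pH and all protein and reagent concentrations. Keep acetate if it matches Tris/NaCl. Infuse in formate if that clearly beats acetate. If both lag equally, react in Tris/NaCl and exchange timed samples into acetate for spraying.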